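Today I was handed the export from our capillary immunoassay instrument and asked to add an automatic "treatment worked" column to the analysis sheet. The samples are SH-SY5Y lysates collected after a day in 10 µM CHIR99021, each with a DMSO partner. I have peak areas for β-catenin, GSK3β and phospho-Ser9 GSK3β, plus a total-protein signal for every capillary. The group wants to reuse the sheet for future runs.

A hasty sheet would flag good samples as underloaded because their GSK3β peaks were small, and might then credit them with extra Ser9 phosphorylation. Both errors come from assuming that the drug only blocks the enzyme. At 10 µM for 24 hours, CHIR99021 can also leave SH-SY5Y cells with less GSK3β protein. That difference is in the lysate, so capillaries will see it just as a membrane would.

My first decision is the denominator. I'll use the total-protein signal, both to compare loading and to correct each peak. Each target gets its own column: (area/total protein) for the treated sample divided by (area/total protein) for its DMSO partner.

The verdict will depend on just two things, comparable loading and a β-catenin increase above a cutoff. I'll label the GSK3β column "may decrease with treatment; acceptable" so nobody adds an equality test later.

What about phospho-Ser9? The compound doesn't need it to work, so I'll display it without feeding it into the verdict. Someone will want phospho/total, and I'll put that directly beside its two inputs. Then anyone can see when a shrinking denominator accounts for the rise.

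I can't borrow a standard cutoff, because there isn't one. I need several independent pilot treatments under our conditions, measured on this instrument, ideally with AXIN2 qPCR on sister wells. I'll place the cutoff beyond the DMSO replicate scatter, then test the sheet. Confirmed treatments should return yes, and one DMSO sample entered against another should return no. I'll also add a warning to check loading and sample integrity when all signals sink together.

I don't know how far GSK3β should drop, or why it does. If our pilots show it consistently, I'll list it as corroboration. Anyone reusing the sheet for a short pulse or a different inhibitor will need fresh pilots.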